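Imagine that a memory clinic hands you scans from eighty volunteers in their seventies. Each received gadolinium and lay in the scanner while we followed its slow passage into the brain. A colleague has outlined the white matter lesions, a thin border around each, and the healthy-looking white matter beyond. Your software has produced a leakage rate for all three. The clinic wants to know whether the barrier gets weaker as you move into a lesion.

Above all, run your regional comparison twice, once with plasma volume as a covariate and once without, and show people both answers. Why? Your leakage rate is a Patlak slope, PS, which is permeability times vessel surface. More wall lets more contrast through, even when the wall is healthy. The intercept, plasma volume or vp, gives you a rough handle on how vascular the tissue is.

Here is the order of work. Strip cerebrospinal fluid out of the lesion masks, dropping anything with fluid probability over 0.05 or T1 over 4000 milliseconds. Average the curves within each person's regions, and fit PS and vp. See which way each changes. Some labs find more plasma in lesions and their borders, others find less, and you need to check for yourselves. Plot PS against vp. Do the regions overlap? Are the trends straight and similarly steep?

Now type `mmrm(PS ~ region + vp + us(region | id), data = d)`, which respects that the regions share a brain. Delete vp and run it again. Report both sets of contrasts with confidence intervals, plus the vp values and their effect.

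Then challenge your answer. Split vp into each volunteer's mean and the departures from it. Add age, sex and vascular risks. Because both measures can climb near the ventricles, compute depth as distance to cortex over the summed distances to cortex and ventricle, make three equal-volume bands of normal white matter, and compare like depths. Try extended Tofts too, since some coupling may come from the fit.

If the increase survives, that suggests leakier walls. If it vanishes, is the barrier intact? You cannot say! Volume is not surface, and vp is noisy besides. A few wide vessels hold plenty of plasma behind little wall, so you may have adjusted away real damage. To estimate permeability itself, you must divide PS by independently estimated surface.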